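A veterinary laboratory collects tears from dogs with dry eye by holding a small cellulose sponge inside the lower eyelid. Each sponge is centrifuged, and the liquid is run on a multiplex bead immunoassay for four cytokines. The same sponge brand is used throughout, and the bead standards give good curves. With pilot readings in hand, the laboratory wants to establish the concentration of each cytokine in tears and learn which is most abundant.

Ranking these readings directly could make an abundant cytokine look scarce. To see why, follow the sample.

Tears contain protein p at concentration C(p). Material m retains some, leaving a fraction r(p,m) of that concentration in the liquid. The instrument therefore reports

A = r(p,m) × C(p).

Using one brand fixes m, but r still differs between proteins. If constant, r cancels when comparing dogs for one cytokine. It remains in concentrations and comparisons between cytokines, and it can push weak samples below detection. The standards never touched a sponge, so they cannot reveal it.

An aliquot that meets no absorbent gives B = C(p), apart from shared handling losses. Hence

recovery (%) = 100 × A / B.

Collect tears by capillary, pooling if necessary, and prepare weak and strong samples. Split each among candidate sponges and a no-absorbent control. Spin them identically, assay matched aliquots on one plate, and convert signals to concentrations. For each cytokine, choose a material with high, consistent recovery. Use a single sponge type only if it passes for all four.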